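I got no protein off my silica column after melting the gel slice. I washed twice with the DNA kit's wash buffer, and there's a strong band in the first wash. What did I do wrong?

Most likely the wash buffer stripped your protein off. DNA kit washes are designed to keep DNA on silica while removing contaminants, protein included. Keep that first wash, because your sample is probably recoverable.

To rescue it, add at least four volumes of cold acetone, leave it at -20 °C for an hour or overnight, and spin at 15,000 g for 15 minutes. Rinse with cold 80% acetone, dry briefly and dissolve in SDS sample buffer. Keep the supernatant until you have confirmed recovery.

To find the cause, run equal proportions of the input, flow-through, washes and a hot SDS strip of the column. Clean up the salty fractions first, since guanidine precipitates SDS.

- If the flow-through is nearly empty, the protein was retained and the wash released it. Use absolute ethanol instead, since even 70% ethanol washes protein off.
- If the flow-through has plenty, binding was poor and the wash probably carried out what remained. Dissolve the slice completely at final concentrations of 5 M NaI and 1 M NaCl, with the pH just below 5 if your protein is under about 25 kDa. Soaking the slice briefly in water before melting also reduces any SDS, which interferes with binding.
- If the strip has a band, elution failed too. Water and DNA elution buffer are poor at releasing denatured protein.

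For the next attempt, add fresh DTT or β-mercaptoethanol to about 1% before melting. Otherwise much of the protein can stay stuck on the silica, possibly because it oxidizes and crosslinks during heating, and reductant in the eluent alone won't fix that. Wash once with absolute ethanol and spin dry. Apply 50 µl of 1 to 2% SDS in 50 mM Tris, pH 8, preheated to 70 °C, wait five minutes, spin and repeat. Try this on a spare band and save every fraction.

If recovery stays poor, skip the silica. Freeze and thaw a fresh agarose slice, spin it through a cellulose acetate filter, and extract the residue again with 0.1% SDS. For a single band, that is often the easier method anyway.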